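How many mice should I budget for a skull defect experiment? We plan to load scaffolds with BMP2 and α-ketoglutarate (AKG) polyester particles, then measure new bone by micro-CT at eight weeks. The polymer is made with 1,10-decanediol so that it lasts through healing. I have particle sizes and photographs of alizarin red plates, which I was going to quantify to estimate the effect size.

These polyesters release as much diol as AKG, and the diol can decide whether they help or harm. Decanediol particles inhibit osteoblast differentiation and heighten stimulated macrophages' inflammation, so reformulate before counting mice. Heat AKG with the better-tolerated 1,8-octanediol (1:1, 120 °C, vacuum, 36 hours), which favors differentiation and barely affects macrophage cytokines. Longevity is a poor guide, since smaller, more hydrophilic particles work better. The evidence is mostly from small cultures, so verify mineralization above untreated, diol-only and size-matched PLGA wells. Then calculate group sizes from your defect model's variability.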